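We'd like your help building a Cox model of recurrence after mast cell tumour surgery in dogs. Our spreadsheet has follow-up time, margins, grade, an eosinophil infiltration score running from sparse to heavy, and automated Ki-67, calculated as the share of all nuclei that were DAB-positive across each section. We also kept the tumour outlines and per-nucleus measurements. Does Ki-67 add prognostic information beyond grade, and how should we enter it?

Your Ki-67 column pools proliferating tumour cells with any granulocytes that stained faintly and nonspecifically, so its hazard ratio could partly reflect inflammation. Total positive density shares that flaw. Before modelling, use heavily infiltrated slides to choose an intensity limit that excludes granulocytes yet retains clearly labelled tumour nuclei. Enter nuclei darker than that limit, per mm² of tumour, as a continuous predictor alongside grade and margins. Refit without markedly inflamed cases, and report the percentage-based model too. Treat the findings as exploratory, since prognostic evidence is thin and tumour specificity needs double labelling.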